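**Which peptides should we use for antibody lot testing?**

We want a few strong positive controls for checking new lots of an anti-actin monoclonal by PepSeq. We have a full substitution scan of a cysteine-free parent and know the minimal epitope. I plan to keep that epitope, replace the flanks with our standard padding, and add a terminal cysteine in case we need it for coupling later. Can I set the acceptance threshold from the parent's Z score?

**Best answer**

No, because that could make you reject good lots. A lone cysteine tends to depress PepSeq enrichment even far outside the epitope. Expect it to weaken your control, and do not bank on dimers adding avidity. New padding is a separate risk, since context can move Z severalfold, up or down, with the epitope intact.

Start with your existing scan. Collect the substitutions outside the epitope and group them by incoming amino acid. Take the median of variant Z / parent Z for cysteine to estimate its cost. Then inspect the spread of the other groups, which should show no consistent trend by amino acid. The cysteine pattern has only a small evidence base, so this check matters.

Leave cysteine out of the controls and order a separate coupling peptide. Run several padded designs in triplicate beside the unchanged parent, using a trusted antibody lot, buffer-only controls and plenty of nonbinders. Choose designs that enrich reproducibly, and set each threshold from repeated runs of that exact peptide.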